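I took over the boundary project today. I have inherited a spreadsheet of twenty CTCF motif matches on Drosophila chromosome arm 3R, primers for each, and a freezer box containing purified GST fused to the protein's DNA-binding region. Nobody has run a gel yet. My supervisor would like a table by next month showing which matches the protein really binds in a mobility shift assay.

What would an empty lane mean with that freezer stock? It would settle very little, because the eleven fingers on their own can fail on sites that intact CTCF binds. I could end up filling the table with false negatives.

So my first job is to clone the whole reading frame behind GST. I am tempted to avoid a 120 kDa fusion, but it can be purified from E. coli with enough activity for shifts. If mine breaks down, I will induce at a lower temperature before considering anything shorter.

I will begin with 0.2 µg per labelled probe and resolve the complexes on a cold 3.5% native gel. I also need lanes for free GST, an established site and irrelevant DNA. I will write "not bound" only when a range of full-length protein amounts moves the established site and never moves the candidate. Where specificity looks doubtful, I will mutate the motif.

The old stock can still serve for sites it demonstrably binds. My table's heading must also say "in vitro".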